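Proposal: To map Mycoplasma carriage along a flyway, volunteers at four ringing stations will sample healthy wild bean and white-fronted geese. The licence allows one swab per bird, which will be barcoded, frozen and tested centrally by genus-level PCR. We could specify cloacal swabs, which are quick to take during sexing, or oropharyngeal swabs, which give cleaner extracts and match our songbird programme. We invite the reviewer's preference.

Review: One option is attractive because it matches work on other hosts and yields tidier material. Neither advantage says whether the target is there. Members of a bacterial genus can specialise in different organs, and standardising on an organ they seldom occupy gives consistently low results, however inclusive the primers.

The songbird programme has good grounds for its choice, as many wild birds carry mycoplasmas in the airways. The goose species happen to be associated with the cloaca and reproductive tract. Oropharyngeal sampling would lose something like nine tenths of detectable carriers, leaving a nearly blank map from which readers would infer that wild geese are rarely colonised.

Choose the cloaca. Carriage there is frequent in healthy wild geese, and although exact rates are uncertain, the site preference is best supported in these two species. The volunteers' sheet should specify a sterile synthetic swab, inserted gently 1–2 cm and rotated so that it contacts the wall. Swabs should go into PCR-compatible medium, stay cool and reach −20 °C or below on the day of capture.

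The dirtier extracts are manageable. Put an internal amplification control in every reaction and retest any that are inhibited. Each station should then report the fraction of cloacal swabs positive, separately for each goose species.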